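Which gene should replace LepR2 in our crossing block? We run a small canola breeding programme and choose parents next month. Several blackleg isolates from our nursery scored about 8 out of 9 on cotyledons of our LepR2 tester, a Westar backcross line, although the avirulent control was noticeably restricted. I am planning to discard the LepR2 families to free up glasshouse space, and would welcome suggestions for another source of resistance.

Keep those families until you have retested the isolates on LepR2 in a background that expresses it well, such as Topas. Westar ancestry can blunt resistance enough for avirulent isolates to score 8. How much depends on the isolate, so one restricted control is no safeguard.

Validate the new tester with several avirulent controls and a virulent one, and require scores above about 8 on its gene-free parent at two weeks. Consider replacement only if your isolates attack tester and parent almost equally. Until then, their virulence is unknown.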